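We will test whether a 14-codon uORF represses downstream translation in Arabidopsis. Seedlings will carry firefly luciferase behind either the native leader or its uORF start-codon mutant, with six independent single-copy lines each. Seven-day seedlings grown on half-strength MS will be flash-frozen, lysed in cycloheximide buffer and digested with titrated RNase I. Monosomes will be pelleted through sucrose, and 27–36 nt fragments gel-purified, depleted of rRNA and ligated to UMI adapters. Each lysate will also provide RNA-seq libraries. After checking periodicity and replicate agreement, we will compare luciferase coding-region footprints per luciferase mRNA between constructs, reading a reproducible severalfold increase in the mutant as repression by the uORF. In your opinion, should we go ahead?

The comparison depends on coding-region footprints per transcript tracking translation equally well in both constructs. Cycloheximide deserves attention because treating living cells allows initiation to continue while elongation is blocked, piling ribosomes near start codons and inflating apparent uORF occupancy. Here the seedlings are frozen first and meet the drug only in a dilute lysate, where new initiation should be slight. The measurement also spans an identical luciferase coding region, so residual codon-specific effects should largely cancel.

RNase I can damage ribosomes as well as trim mRNA, but titration and the periodicity check address digestion quality. Sucrose pelleting can carry along other ribonucleoprotein particles, although their fragments should lack three-nucleotide phasing. The 27–36 nt window omits short footprints but captures the main cycloheximide-stabilized population. Depletion probes and ligases favour certain sequences, yet the sequences being compared are the same, and UMIs control amplification duplicates.

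The uORF could also trigger nonsense-mediated decay, so removing its start codon might raise transcript abundance. RNA-seq from the same lysate accounts for that, separating more message from more ribosomes per message. The mutation might alter leader structure or transcription start usage, but a small start-codon change is much less likely to produce a severalfold effect that way than by removing upstream initiation. Six independent single-copy lines per construct make insertion position an unlikely explanation.

Finally, higher footprint density can reflect slower elongation, but there is little reason for that when the encoded protein and codons are unchanged. Half-strength MS could influence a metabolite-sensitive uORF, which would limit the result to these growth conditions without confounding the comparison.

The experiment should go ahead as planned. None of these risks seems likely to create a reproducible severalfold increase in the mutant, and such a result could be read with fairly high confidence as repression by the uORF.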